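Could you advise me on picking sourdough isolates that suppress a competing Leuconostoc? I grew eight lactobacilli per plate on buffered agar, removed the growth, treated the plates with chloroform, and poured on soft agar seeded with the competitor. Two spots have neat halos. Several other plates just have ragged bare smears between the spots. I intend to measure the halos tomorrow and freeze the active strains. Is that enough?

Scoring only round halos is standard, but it could cost you real producers. A poorly diffusing peptide may remain on the surface and ride along with the molten agar, leaving smears and separate patches far from its maker. The nearest spot may be inactive.

Keep every isolate from the smeared plates and retest each on its own plate, alongside an uninoculated base plate. Pour duplicates from opposite edges. Accept recurring inhibition of any shape if the control lawn is intact. Evidence for this transport is limited, so check whether your smears follow the pour.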